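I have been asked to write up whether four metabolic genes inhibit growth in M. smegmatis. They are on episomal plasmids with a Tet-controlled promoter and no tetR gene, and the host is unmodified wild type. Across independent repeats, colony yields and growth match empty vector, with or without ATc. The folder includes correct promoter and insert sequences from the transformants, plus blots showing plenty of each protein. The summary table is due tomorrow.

Can I trust a lack of response to ATc? It misleads when cells contain TetR, because repression can persist after induction and hold a protein below its inhibitory level. Here, neither the host nor the plasmid encodes TetR. There is no repression to lift, so these genes have been expressed since the DNA entered the cells, and the ordinary comparison with empty vector answers the question. I will list all four as non-inhibitory at the expression achieved and send the table without adding any experiments.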